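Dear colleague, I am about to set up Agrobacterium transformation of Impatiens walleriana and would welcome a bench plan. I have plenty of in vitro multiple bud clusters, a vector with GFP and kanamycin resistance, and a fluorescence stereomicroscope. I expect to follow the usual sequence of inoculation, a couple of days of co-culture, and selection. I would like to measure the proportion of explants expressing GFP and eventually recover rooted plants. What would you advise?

Co-cultivate the clusters for six days before you start selection. A couple of days would make the method look useless, because this tissue shows no GFP expression after one or two days, against roughly 30% of explants after six or seven.

Immerse clusters about 5 mm across for 30 minutes in bacteria at an OD600 of 0.5, in half-strength MS with 30 g/L sucrose and 0.2 mM acetosyringone at pH 5.4. Pipette off the suspension. Put the clusters in a 100 mm dish on filter paper dampened with 40 µL of inoculation medium, without agar, and keep them dark at 24°C. This combination appears to hold the bacteria in check, but watch for overgrowth and drying.

Next, move them to shoot induction medium containing 250 mg/L carbenicillin and 50 mg/L kanamycin. Choose fluorescent shoots, then elongate and root them under selection. Expect independent plants, confirmed by Southern blot, from about one explant in ten.

Seven days works about as well if the transfer date is awkward, but build your calendar around six.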